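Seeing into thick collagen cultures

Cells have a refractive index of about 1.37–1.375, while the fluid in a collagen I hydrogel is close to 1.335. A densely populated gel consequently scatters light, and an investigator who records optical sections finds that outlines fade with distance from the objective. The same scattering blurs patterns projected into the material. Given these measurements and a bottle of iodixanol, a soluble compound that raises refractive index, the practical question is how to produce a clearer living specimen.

The order of assembly matters most. Iodixanol is not inert toward collagen I: at concentrations as low as 3%, it can suppress the fibril formation responsible for thermal gelation. The triple helix survives, and the effect reverses on removal. Nevertheless, a mixture containing the roughly 22% w/v needed to match cells should be expected to stay liquid. Two routes avoid this outcome.

**Gelation followed by soaking.** Native collagen is neutralized on ice at 1x salt, combined with cells and cast thinly, all without iodixanol. After 30–60 minutes at 37°C, it should be turbid and resist tilting. Isotonic iodixanol medium is then applied, its index estimated as 1.335 plus 0.0016 for each percent. Two or three exchanges compensate for dilution by the gel. Equilibration time is approximately thickness squared divided by diffusivity, or about one hour for 1 mm and four for 2 mm. The concentration is refined by refractometry and sharpness at depth, then maintained during observation.

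This route rests on inference and requires a pilot. Untreated, soaked and premixed cell-free gels are compared mechanically, since matching itself reduces turbidity. Failure of only the premix suggests inhibition by iodixanol. Soaked gels must last the entire observation period, after which cell viability and spreading are checked.

**Covalent crosslinking.** Where iodixanol must be present from the outset, a suitable resin comprises 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v. It is cured at 405 nm, with trial doses around 500 mJ/cm². Heat is no substitute, because moderately or highly modified collagen does not set thermally. The product is not necessarily fibrillar, and its stiffness should be measured after equilibration.

The inhibition should not be generalized to other matrices. Resins containing gelatin, for example, still set on cooling in 22% iodixanol.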